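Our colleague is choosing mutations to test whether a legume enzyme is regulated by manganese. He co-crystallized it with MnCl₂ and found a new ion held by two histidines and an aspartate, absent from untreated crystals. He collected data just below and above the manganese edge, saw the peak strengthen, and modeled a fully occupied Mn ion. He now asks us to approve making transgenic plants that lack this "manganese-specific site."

The plant work should wait until the site has been measured across the zinc edge. His data show that manganese is present, but specificity does not follow. Unintended zinc can be the majority occupant despite the dependence on MnCl₂, and a site split evenly between them still roughly triples its signal at the Mn edge. How often this happens is poorly known, so he should check directly.

He should record fluorescence at about 12 keV from treated and untreated crystals. One treated crystal should then provide low-dose anomalous data at 6.50, 6.60, 9.60 and 9.70 keV, plus pairs around any other detected metal's edge. With phases and resolution matched, he should calculate A = f″(S) × site peak / mean sulfur peak, using 0.8 for f″(S) in the Mn pair and 0.4 in the Zn pair. Each rise in A, divided by 3.4, roughly estimates that metal's occupancy.

If both rise, the proposal must describe a mixed site. Even a manganese-only result would leave open which metal binds in the plant.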